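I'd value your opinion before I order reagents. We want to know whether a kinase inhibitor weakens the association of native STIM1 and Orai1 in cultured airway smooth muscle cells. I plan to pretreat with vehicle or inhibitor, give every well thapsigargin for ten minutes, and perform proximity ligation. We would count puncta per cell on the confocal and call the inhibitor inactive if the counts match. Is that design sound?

First establish which measurement detects store depletion in your cells, using resting wells that your design currently lacks. STIM1–Orai1 puncta can enlarge after depletion with no detectable change in number. If yours behave that way, an effective inhibitor could leave the count untouched. Counts can also roughly triple, and the differences between laboratories are unexplained, so you need a pilot.

1. Set up resting, thapsigargin-treated and single-antibody wells in one batch, using your intended ten-minute stimulation. Aim for three independent batches.

2. Try mouse anti-Orai1 at 1:500 and rabbit anti-STIM1 at 1:1000, adjusting for the antibodies you buy. Amplify every well for the same length of time.

3. Collect confocal images with a 60× oil objective, keeping the settings fixed and the signal below saturation.

4. Identify puncta with Fiji's particle analysis. I suggest one threshold per batch, generous size and shape limits, and no watershed, to avoid losing or dividing large puncta. These choices are sensible but unproven.

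5. Obtain count, intensity and mean punctum area for each cell. The last is the total area of its puncta divided by their number. Read it as a relative index of proximity, since it doesn't tell you how many complexes there are.

6. See which measure separates resting from stimulated wells most reproducibly, and verify that nudging the threshold doesn't change the verdict. Write that down as your primary endpoint, settling any tie now. If none works, investigate the thapsigargin, antibodies and saturation before continuing.

7. Run the inhibitor experiment with resting and stimulated wells in both arms, and report all three measures. If you can, measure calcium entry in sister wells for comparison.

Order enough for the pilot as well, and start testing the inhibitor only once your endpoint reliably detects thapsigargin's effect in vehicle-treated cells.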